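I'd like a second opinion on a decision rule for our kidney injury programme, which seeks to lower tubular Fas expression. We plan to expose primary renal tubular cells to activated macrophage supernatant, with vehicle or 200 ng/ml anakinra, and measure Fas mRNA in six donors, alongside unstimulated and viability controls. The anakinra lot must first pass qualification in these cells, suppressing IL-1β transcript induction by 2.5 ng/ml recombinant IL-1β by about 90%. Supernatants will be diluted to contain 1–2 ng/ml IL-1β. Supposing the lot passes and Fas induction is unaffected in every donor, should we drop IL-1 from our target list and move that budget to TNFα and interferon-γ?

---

Is there enough anakinra? It is in at least a hundredfold excess over the measured IL-1β, and qualification uses a higher challenge. That makes a bad lot or gross underdosing unlikely. Six concordant donors and the viability controls also make chance and toxicity poor explanations.

What else have the macrophages put into that medium? They will probably have released TNFα and other cytokines, perhaps including IL-1α. Anakinra blocks the receptor for both forms of IL-1, so IL-1α matters only if it adds greatly to the load. TNFα worries me more. It shares NF-κB signalling with IL-1 and can induce Fas. Either might hold Fas near its ceiling while the other is blocked.

What do the tubular cells contribute? They amplify the signal, and very few occupied IL-1 receptors can be enough to trigger a response. The qualification itself leaves about a tenth of the IL-1β transcript response standing. Does a 90% fall in that transcript mean a similar fall in Fas? Only if the two genes have similar dose responses. If Fas saturates at much lower IL-1 levels, the remaining signal could induce it fully. The lot would pass, and every donor would give the same misleading negative.

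So I would not drop IL-1 on this rule. I cannot say that it drives Fas, but I am fairly confident this result would not exclude it. I would first qualify the blockade on Fas itself, titrating recombinant IL-1β and raising anakinra until any Fas induction disappears. I would then use that dose on the supernatant, with and without combined TNFα and interferon-γ blockade. If anakinra still adds nothing in either setting, move the budget.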